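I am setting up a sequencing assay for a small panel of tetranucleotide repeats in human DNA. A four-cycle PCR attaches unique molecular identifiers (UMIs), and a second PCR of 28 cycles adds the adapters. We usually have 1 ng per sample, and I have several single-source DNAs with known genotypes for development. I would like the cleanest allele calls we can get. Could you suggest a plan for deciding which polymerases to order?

Most people would buy the enzyme with the highest advertised fidelity and spend their effort on the longer PCR. Fidelity, however, describes base substitutions. Your main artifact will be stutter, in which strand slippage removes or adds a repeat, and neither proofreading nor a DNA-binding domain reliably predicts it. Phusion Hot Start II and Platinum SuperFi II have both features, yet barcoding with SuperFi II can give about twice the stutter.

Concentrate on the four barcoding cycles. Their enzyme can matter more than the adapter enzyme, even in raw reads. Consensus cuts stutter roughly threefold but preserves the relative gap, because an early slip can take over a UMI family.

1. Begin with Phusion Hot Start II. In 10 µL, use 0.1 U enzyme, its buffer, 2.5 mM MgCl₂, 0.2 mM dNTPs, 0.5 M L-carnitine, 40–100 nM of each primer and 1 ng DNA. Run four cycles with six-minute annealing near 59 °C.
2. Barcode the same known DNAs with each candidate, keeping the adapter enzyme fixed.
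3. Check the fraction of reads assigned to your loci, since some enzymes perform poorly with so little enzyme and primer.
4. At each locus, count reads one repeat short, reads one repeat long and other erroneous reads. Divide each count by all reads assigned to that locus. Repeat after consensus, requiring three reads per family.
5. Examine families with a wrong consensus. If no member has the true sequence, the error probably arose during barcoding.
6. Choose an enzyme with low stutter, few other errors and adequate yield, and only then optimize the adapter enzyme.
7. Set stutter thresholds from these measurements, and remeasure after any change of enzyme or lot.

The evidence for the twofold gap is narrow, and lots, cycling and repeat lengths may alter it, so let your own controls decide.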